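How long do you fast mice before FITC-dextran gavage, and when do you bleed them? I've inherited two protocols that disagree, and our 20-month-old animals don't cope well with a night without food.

Fast for four hours in the morning, with water available, and bleed one hour after gavage for mainly small intestinal permeability. An overnight fast is unnecessary. The traditional four-hour bleed is reasonable for colitis studies or matching earlier data, although plasma levels are past their peak by then.

- Fast in a clean cage without edible bedding to limit coprophagy, keeping a shelter for warmth.
- Give 4 kDa FITC-dextran at 600 mg/kg, using 80 mg/mL in PBS (7.5 mL/kg). If the old mice are much fatter, consider dosing by lean mass.
- Stagger gavages and alternate groups so every mouse has the same interval.
- Collect 30 to 50 µL from the tail or saphenous vein into heparinised tubes, protected from light.
- Spin at 2,000 g for 10 minutes, dilute the plasma about fivefold in PBS and read at 485 nm excitation and 528 nm emission. Make standards in equally diluted plasma from undosed, age-matched mice.

If you're unsure which timing suits, bleed a few mice at both one and four hours, then fix one for the study. Return food, ideally with moist mash, straight after the last bleed. At 20 months it is also worth checking plasma creatinine or urea, because reduced renal clearance can mimic a leaky gut.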